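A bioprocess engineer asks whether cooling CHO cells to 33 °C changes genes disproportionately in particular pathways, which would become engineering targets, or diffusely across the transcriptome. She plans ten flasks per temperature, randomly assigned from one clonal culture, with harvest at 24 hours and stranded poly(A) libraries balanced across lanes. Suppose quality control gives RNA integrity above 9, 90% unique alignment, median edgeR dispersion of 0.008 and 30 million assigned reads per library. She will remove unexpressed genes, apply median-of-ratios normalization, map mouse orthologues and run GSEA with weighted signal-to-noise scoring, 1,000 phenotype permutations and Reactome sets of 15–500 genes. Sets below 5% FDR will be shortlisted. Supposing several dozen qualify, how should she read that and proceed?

Intact RNA, good alignment and balanced lanes make a technical artefact unlikely. A dispersion of 0.008 implies roughly 9% variation between flasks, which is plausible for one clone. Median-of-ratios normalization would hide a uniform change in RNA per cell, but her question concerns relative changes. Orthologue mapping will lose some genes, mainly reducing coverage, and ten flasks per group provide ample distinct permutations.

The more serious issue is what those permutations represent. Shuffling temperature labels simulates a world in which cooling has no effect. Her alternative explanation is that cooling affects many genes without favouring particular pathways. With such precise measurements, thousands of genes may respond, and nearly every Reactome set could contain some strong responders.

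Although the enrichment score compares a set with the remaining genes, its significance comes from the shuffled data. With the true labels, a few very large signal-to-noise values can dominate a set's weighted score. Shuffling flattens those extremes because the temperature difference becomes within-group variance. A set holding only its chance share of strong responders can therefore look exceptional. Shuffling also makes responsive genes appear correlated, which can widen the null for other sets, so the net error is hard to predict. Either way, the 5% FDR is not calibrated against a diffuse response.

She can be fairly sure that several dozen hits reflect a real response to cooling, but reading them as evidence of pathway concentration risks selecting unremarkable targets. The experiment should proceed with one analytical change: base the shortlist on a competitive test, such as CAMERA with correlation estimated from residuals after fitting temperature, which asks whether each set responds more than other genes. Sets that pass are reasonable engineering candidates, while a diffuse response remains plausible if few do.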